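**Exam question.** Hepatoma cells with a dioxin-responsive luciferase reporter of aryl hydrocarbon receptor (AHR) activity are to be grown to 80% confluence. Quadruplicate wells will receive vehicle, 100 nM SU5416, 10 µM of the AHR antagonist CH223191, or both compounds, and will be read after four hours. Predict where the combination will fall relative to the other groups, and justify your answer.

**Model answer.** The design invites a prediction from the ratio of two concentrations. Such ratios are poor guides, because a potent agonist may saturate its receptor at a small dose, and an antagonist may oppose some ligands much better than others.

Here the ratio is a hundred to one, but SU5416 competes for AHR binding with an IC50 near 2 nM, so 100 nM may be saturating. Someone expecting a return to baseline could greatly overestimate inhibition, and then mistake the remaining light for an AHR-independent effect.

The combination will probably lie near SU5416 alone and far above vehicle. This cannot be derived from potency. It is a particular, unexplained property of this pair in short hepatoma assays. Retention of 80 to 100% is a planning guess, and since findings vary between laboratories it must be checked.

To do so, calculate the retained fraction as (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval from independent experiments. Include 1 nM TCDD as a positive control for blockade, and titrate SU5416 to below its EC50 with and without antagonist. SU5416 requires AHR even when it resists CH223191, so test dependence by comparing AHR-deficient with receptor-restored cells, of which only the latter should respond.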